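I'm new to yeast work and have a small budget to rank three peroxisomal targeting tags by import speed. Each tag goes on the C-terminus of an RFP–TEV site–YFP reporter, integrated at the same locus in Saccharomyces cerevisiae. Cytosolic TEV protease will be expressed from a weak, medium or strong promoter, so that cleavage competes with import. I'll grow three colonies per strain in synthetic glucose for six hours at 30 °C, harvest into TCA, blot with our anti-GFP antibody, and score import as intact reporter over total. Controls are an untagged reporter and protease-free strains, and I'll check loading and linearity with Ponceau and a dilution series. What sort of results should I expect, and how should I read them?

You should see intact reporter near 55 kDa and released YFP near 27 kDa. Before turning those bands into speeds, ask whether a molecule could be imported first and still end up in the lower band. Peroxisomes admit folded complexes, so protease bound to a reporter might enter with it. Reasoning cannot tell you how much that matters, and this part rests on a small amount of experimental work with such reporters. Tags that differ severalfold in import can give nearly identical blots at every protease level. Cleavage inside the organelle is the likely explanation, although it remains an inference. Comparing your blot with images of the same cultures would reveal the mismatch.

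Base the ranking on where RFP ends up, since it has no tag of its own and can only enter before being cut off. Book a confocal session, find the peroxisomes in live cells using YFP, and measure peroxisomal over cytosolic RFP after subtracting background. At a shared protease level that leaves both pools measurable, a higher ratio indicates faster import. Your protease-free and untagged strains should show the punctate and diffuse extremes.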